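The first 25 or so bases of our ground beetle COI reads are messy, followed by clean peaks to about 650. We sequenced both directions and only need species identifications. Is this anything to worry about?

No, that's normal for Sanger sequencing. The shortest fragments separate poorly in the capillary, so the first 20 to 40 bases are nearly always messy. Clean peaks out to 650 mean your reads are good, and each direction covers the other's poor start.

To get your identifications:

- Trim the messy ends at about Q20, assemble each pair and remove any primer sequence. The standard Folmer primers leave up to 658 bases, and anything over 500 is ample.

- Translate the consensus with the invertebrate mitochondrial code. A reading frame without stops or frameshifts is a quick check on your editing.

- Search BOLD, with GenBank BLAST as a second opinion. A match of about 98% or better to several vouchered specimens, with the next species clearly further away, is usually a sound identification.

Some closely related ground beetles share barcodes, and a few database records are misnamed, so keep your specimens and settle any ties using morphology and locality.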